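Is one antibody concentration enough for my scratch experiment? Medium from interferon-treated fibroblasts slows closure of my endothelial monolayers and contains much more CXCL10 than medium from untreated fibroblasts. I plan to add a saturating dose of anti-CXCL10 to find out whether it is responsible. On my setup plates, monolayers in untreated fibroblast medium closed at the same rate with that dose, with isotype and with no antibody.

Yes, use the saturating dose. Full blockade can conceal a rescue when cells rely on the normal level of a factor, because removing all of it slows them too. Your setup plates show that closure in control medium survives full blockade, so that concern does not apply.

Run both media with anti-CXCL10 and with the same amount of isotype, and repeat with independent batches. Recovery toward the isotype control in untreated medium implicates CXCL10. If blockade is effective and closure stays slow, look at other mediators.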